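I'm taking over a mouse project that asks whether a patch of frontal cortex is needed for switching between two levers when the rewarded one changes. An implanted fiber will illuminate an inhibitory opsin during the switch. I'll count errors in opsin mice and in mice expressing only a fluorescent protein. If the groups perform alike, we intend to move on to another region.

A null at one laser power would cover only that power. In two fly mushroom body cell types, learning effects sometimes appear in dim light yet go undetected at the brightest setting. I'll test several powers, including low ones, with control mice at each.

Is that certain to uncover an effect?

No. Whether mice share the problem is unknown, and this region may contribute nothing. The series checks whether my choice of power is hiding something. We'll move on only if every power is null and I've verified that the opsin works.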